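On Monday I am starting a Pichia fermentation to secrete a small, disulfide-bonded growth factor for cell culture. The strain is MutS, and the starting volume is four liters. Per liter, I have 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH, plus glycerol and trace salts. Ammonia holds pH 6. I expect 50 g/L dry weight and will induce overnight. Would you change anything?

Yes, weigh 20 g of ammonium chloride into those four liters before you bring up the pH. At 5 g/L, it lifts your initial ammonium from about 70 mM to about 165 mM.

Yours is a one-fifth recipe, with little phosphoric acid to draw in ammonia during neutralization. The pump then reacts to acidity, regardless of how much nitrogen remains. Without the extra salt, proteases can abruptly wipe out the secreted protein, and an overnight induction leaves time for that to happen unseen.

For this first run, arrange sampling every few hours from the start of glycerol feeding, including the night. Check ammonium as you go, and supplement if it is sliding toward zero. Reduce your gel samples, because a cleaved growth factor can look whole while its disulfides hold. Harvest when the intact band is strongest.

Expect starting conductivity to rise by some 12 mS/cm, so dilute before ion exchange. The advice rests on practical experience rather than controlled tests, but keep the full dose until a side-by-side run shows that less is safe.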